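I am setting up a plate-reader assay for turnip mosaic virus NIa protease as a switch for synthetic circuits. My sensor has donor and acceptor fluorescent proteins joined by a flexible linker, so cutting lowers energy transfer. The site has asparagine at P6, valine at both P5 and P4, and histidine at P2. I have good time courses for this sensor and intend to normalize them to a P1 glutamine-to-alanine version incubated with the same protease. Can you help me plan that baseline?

A fall in energy transfer reports a cut anywhere in the linker, so your baseline sensor must resist cleavage in every register. Your proposed version may not. Moving one residue upstream places the P5 valine at P4, the histidine at P1 and your new alanine at P1′. NIa can occasionally tolerate an unusual P1, and normalizing to a slowly cleaved control would understate activity.

First, list the mutant residues from P8 through P3′ and move the cut one and two places in each direction. Mark any alignment that combines a P4 valine with alanine, glycine, serine or threonine at P1′, whether or not P1 is glutamine. Your upstream alignment qualifies, so build a sensor with alanine at both P2 and P1 and repeat the scan on it.

Next, run all three sensors with active and inactive enzyme. Blot the endpoint samples for both fluorescent proteins, and adopt the double mutant as your baseline only if it yields no protease-dependent fragments.

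Keep that check, because support for this design comes from a single protein, and the shifted cut has not been mapped.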